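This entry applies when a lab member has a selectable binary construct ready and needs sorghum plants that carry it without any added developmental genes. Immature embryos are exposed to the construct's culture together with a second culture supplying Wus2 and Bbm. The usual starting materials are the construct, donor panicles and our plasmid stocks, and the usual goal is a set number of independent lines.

1. **Confirm that PLTP drives both Wus2 and Bbm.** WUS must reach neighbouring, trait-only cells, so the weak Axig1:Wus2 cassette from single-vector protocols can yield nothing. Evidence for this cause is limited, so compare vectors side by side if in doubt.
2. **Allow about twenty embryos per line.** This doubles the expected requirement, because batches and genotypes vary.
3. **Prepare thymidine-auxotrophic LBA4404 cultures with an accessory virulence plasmid.** Use OD550 0.7, 200 µM acetosyringone and 0.005% Silwet. Mix trait and morphogene cultures 9:1 to favour trait-only cells.
4. **Infect 1.5–2 mm embryos for five minutes.** Single-culture controls show what each does alone.
5. **Co-cultivate for seven dark days at 24°C, then rest for seven.** Mature under selection (20 mg/L hygromycin for hph) to favour transformants, and root without it.
6. **Genotype for trait, marker and morphogenes.** Discard escapes and carriers. Compare siblings by junction PCR against wild type, since they may be clones.
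7. **If fluorescent embryos give no trait-bearing shoots, revisit step 1.** More embryos will not remedy insufficient WUS.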